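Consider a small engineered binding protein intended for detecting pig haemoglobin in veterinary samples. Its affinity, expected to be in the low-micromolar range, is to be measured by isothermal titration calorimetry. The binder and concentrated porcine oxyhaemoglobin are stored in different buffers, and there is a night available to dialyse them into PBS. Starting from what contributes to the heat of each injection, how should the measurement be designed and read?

Each injection gives a sum of three terms:

observed heat = binding heat + dilution heat + buffer mismatch heat.

Dialysis removes the third term. The second includes the dissociation of haemoglobin tetramers, and a blank removes it. What remains is the binding enthalpy multiplied by the amount of new complex, which depends on both proteins still being active. An inactive pair therefore looks like a pair with no affinity.

The step that removes mismatch can also remove activity. Millimolar human oxyhaemoglobin and one variant of the receptor HpuA can emerge from a night of reductant-free dialysis at 4 °C unable to interact. That is the known case, and it gives no assurance for a porcine pair. Because the loss has not been traced to either protein, renewing just one is insufficient protection. The design follows:

1. Bring haemoglobin to 1.3 mM tetramer and the binder to 130–200 μM.
2. Dialyse both overnight at 4 °C against excess PBS containing 1 mM β-mercaptoethanol, a choice grounded in laboratory practice rather than a documented comparative test.
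3. Titrate haemoglobin into binder at 25 °C.
4. Subtract the same injections made into dialysate, and fit the remainder.

If reduction would threaten essential disulphides, remove the wait instead. Gel-filter both into PBS, promptly inject 600–800 μM binder, if it is that soluble, into 20–40 μM haemoglobin, and subtract a binder-into-buffer blank.

The same reasoning governs a flat trace from unprotected samples. Split fresh stocks of both proteins, dialyse one pair with reductant and one without, and run identical, blank-corrected titrations. A clear gain with reductant does not identify the failing protein, but it tells you to keep the additive and rerun previous negatives. If the plain pair binds at least as well, use plain buffer.

Finally, binding with almost no enthalpy change also gives almost no heat, so two flat traces leave the question open. Take undialysed proteins to a pull-down or NMR in that case.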